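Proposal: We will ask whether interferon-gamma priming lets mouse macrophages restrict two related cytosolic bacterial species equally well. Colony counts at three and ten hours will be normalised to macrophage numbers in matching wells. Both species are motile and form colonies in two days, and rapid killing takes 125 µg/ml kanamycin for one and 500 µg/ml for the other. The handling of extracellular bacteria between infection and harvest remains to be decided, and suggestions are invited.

Review: Priming might change the number of macrophages per well, but you will be measuring that.

The undecided step matters because it could put a second killer into an experiment designed to measure the first. An endpoint count can't say what caused a loss, and a lethal substance left around cells for long enough may get in and add to their own work.

Continuous kanamycin would be that substance, probably entering by pinocytosis. The macrophages would seem more restrictive than they are, especially toward the species killed at 125 µg/ml, and you might infer a selective host defence. Unprimed controls would not necessarily rescue you, since priming could also change fluid uptake.

I would rule out the customary maintenance dose. As little as 20 µg/ml, nearly harmless in medium, can reduce intracellular numbers over these seven hours and separate species that really fare alike. Instead, infect for one hour at about one bacterium per cell, wash three times, and give all wells 500 µg/ml for two hours, having confirmed that this kills both species completely in your medium. Wash three more times and collect the baseline. Continue in complete medium free of all antibiotics, including routine penicillin and streptomycin. Plate supernatants from primed and unprimed wells after the washes, partway through and at ten hours, and accept a run only if they hold few bacteria compared with the lysates.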